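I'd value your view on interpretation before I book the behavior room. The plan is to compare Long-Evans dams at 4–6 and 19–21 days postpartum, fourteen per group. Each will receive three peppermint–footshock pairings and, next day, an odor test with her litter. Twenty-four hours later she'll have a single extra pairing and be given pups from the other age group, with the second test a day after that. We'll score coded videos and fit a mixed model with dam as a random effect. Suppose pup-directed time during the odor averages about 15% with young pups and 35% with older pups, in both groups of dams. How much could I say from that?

A crossover like this separates the pups in front of the dam from her own postpartum stage, because each dam meets both ages and the two groups meet them in opposite orders. If her stage set the response, she would keep roughly her original score after the swap. In your scenario she takes on the score that goes with the pups.

The thing I'd wonder about is whether unfamiliar pups disturb her care enough to produce that change. Rats generally accept foster pups readily, though, and yours have a day to settle. A general disturbance should also push both groups the same way, whereas your early dams rise from 15% to 35% and your late dams fall from 35% to 15%. The same reasoning applies to the extra pairing and repeat testing, which both groups share. For fostering to explain this, it would need opposite effects in the two groups, each happening to land on the value that the other dams show with their own litters. And the age difference is already there in the first test, before anyone has been swapped. So I don't think fostering threatens your reading.

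I'd fit pup age, dam group and test session as fixed effects, keep dam as the random effect, and report the within-dam difference with its confidence interval. That difference is about 20 percentage points, or roughly 2.3 times as much pup-directed time with older pups. Its precision will depend on the scatter, but 28 dams each serving as her own control is a reasonable sample.

Provided the interval is well clear of zero, you could say that pup-directed behavior during a learned threat follows the age of the pups present, at either postpartum stage, and adjusts within a day of a change of litter. Go ahead and book the room.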